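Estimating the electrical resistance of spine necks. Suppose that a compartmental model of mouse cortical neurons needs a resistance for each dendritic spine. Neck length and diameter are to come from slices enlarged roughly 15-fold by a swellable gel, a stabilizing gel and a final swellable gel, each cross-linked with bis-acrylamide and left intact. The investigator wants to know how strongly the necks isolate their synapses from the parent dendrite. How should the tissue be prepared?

For a cylindrical neck, resistance is R = 4ρL/(πd²), where ρ is cytoplasmic resistivity, L is length and d is diameter. Errors in diameter therefore weigh heavily, and dividing by an overall expansion factor cannot undo local distortion.

In mouse brain carried through uncleaved gels, quenching between castings improves expansion fidelity. The support for this is laboratory experience, with no quantified comparison behind it. Simply casting one gel inside another overlooks the fact that some bis-acrylamide molecules react at only one end. Their remaining vinyl groups are fixed to the network, resist washing and can join the next polymerization. The quench may work by consuming these groups so that the networks do not restrain each other, or by loosening the gel or residual tissue. It is useful in either case.

1. Denature the tissue in the first gel and expand it about fourfold in water.
2. Incubate it in 0.2% ammonium persulfate (APS) and 0.2% TEMED in ultrapure water, with no monomer, for 2.5 hours at 37 °C, agitating gently.
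3. Wash in water for 30 minutes at 37 °C, and once more at room temperature.
4. Soak in the stabilizing monomers, cast that gel and wash it.
5. Repeat steps 2 and 3 in full.
6. Cast the final swellable gel and expand it in water.

These amounts are starting values, and each treatment with its washes takes about 3.5 hours. If a monomer soak sets early in a well that was used for quenching, carried-over initiator is a likely cause, and a fresh well is the first remedy to try.

Schedule both treatments for every slice that will supply the model. Then image the necks, divide their lengths and diameters by the measured expansion factor, and calculate R from those corrected dimensions.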